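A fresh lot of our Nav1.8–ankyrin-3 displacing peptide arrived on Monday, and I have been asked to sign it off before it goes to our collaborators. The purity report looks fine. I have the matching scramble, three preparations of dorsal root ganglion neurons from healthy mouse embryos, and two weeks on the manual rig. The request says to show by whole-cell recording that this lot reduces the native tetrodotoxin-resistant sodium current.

My first instinct is to treat and patch, but these neurons have never been injured or sensitized. At rest, even a good lot should look like scramble. Protein kinase A probably sends extra channels to the membrane, where ankyrin keeps them from being internalized, and I need that pool present to see it lost. So the essential addition is cAMP stimulation between pretreatment and recording.

1. I will pilot the stimulus on scramble cells without tetrodotoxin. Total sodium conductance may roughly double, which is easier to see than the smaller resistant rise. I will also find a peptide dose that leaves stimulated cells healthy.
2. Most coverslips will go to stimulated peptide and stimulated scramble, with a few of each left unstimulated.
3. Peptide or scramble goes on 24 hours ahead.
4. Just before its turn on the rig, each coverslip assigned to stimulation gets 250 µM 8-Br-cAMP for 30 minutes at 37°C. I will stagger them and keep recording windows brief and matched, in case the effect wanes.
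5. I will alternate groups each day, patching cells under 30 µm in sodium-isolating solutions with 500 nM tetrodotoxin and 60–80% series resistance compensation.
6. From −70 mV, I will apply 100 ms steps from −60 to +60 mV in 10 mV increments.
7. I will calculate Gmax = Imax/(Vtest − Vrev), using peak current density, the voltage of that peak, and my solutions' sodium reversal potential.

Each main group needs about 16 × (SD/difference)² cells for 80% power, so 16 if the scatter equals the effect. The evidence behind this assay is thin, so my pilot will set the SD.

The lot passes if the culture-adjusted confidence interval shows a decrease against stimulated scramble. It fails only if sensitization worked and the interval excludes a minimum effect that I write down beforehand. Anything else means repeating. A decrease in unstimulated cells would send me looking for toxicity or direct block.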